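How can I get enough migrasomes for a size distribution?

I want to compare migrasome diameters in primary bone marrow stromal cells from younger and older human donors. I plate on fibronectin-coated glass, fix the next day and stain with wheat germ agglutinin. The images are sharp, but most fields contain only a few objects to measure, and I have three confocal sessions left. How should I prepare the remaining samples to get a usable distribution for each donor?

Best answer: Switch to poly-L-lysine at 5 µg/cm² and fix at about 24 hours. Fibronectin supports crawling, but these cells also make migrasomes while stationary, as their edges retract. Poly-L-lysine tends to give more per cell than fibronectin, laminins or collagen IV, probably by anchoring the fibres more firmly. The evidence is limited, so first check median counts against fibronectin in your own cells. Then use one coating for every donor, and keep diameters from different coatings separate, because a surface effect could be mistaken for an age effect.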